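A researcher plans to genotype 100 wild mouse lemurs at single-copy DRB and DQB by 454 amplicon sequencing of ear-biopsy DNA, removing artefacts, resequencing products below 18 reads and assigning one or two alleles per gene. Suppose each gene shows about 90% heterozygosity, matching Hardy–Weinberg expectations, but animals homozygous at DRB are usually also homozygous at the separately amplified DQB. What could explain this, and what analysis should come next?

At 90% heterozygosity, about ten of the 100 animals are homozygous at each gene. Independence predicts roughly one double homozygote, whereas the stated pattern implies six or more. However, DRB and DQB lie close together in the MHC class II region and tend to be inherited as a haplotype. An animal with two copies of one haplotype is homozygous at both, while each gene can still fit Hardy–Weinberg expectations.

The apparent homozygotes might also differ from other animals in DNA quality. Separate amplifications share one extract, so their errors need not be independent, and a poor biopsy could lose an allele at both genes. Read sampling alone is inadequate to explain this: at 18 reads, the chance of missing one of two equally amplified alleles is about one in 130,000. Scarce template or biased amplification raises that chance, but producing the pattern would require roughly five to eight false double homozygotes. Those would come on top of the true homozygotes, pulling heterozygosity about as many percentage points below expectation. A sample of 100 cannot exclude a small deficit, but none is seen, and ear tissue usually supplies ample DNA.

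Inbreeding or population subdivision could also correlate homozygosity across genes. Either would likewise need to produce a substantial homozygote excess, making it an unlikely main cause.

The likeliest explanation is therefore linkage disequilibrium between DRB and DQB. The next analysis should estimate two-locus haplotype frequencies from the unphased genotypes, for example by expectation maximisation, and test allelic association by permutation, since many alleles will be rare. Particular DRB alleles should travel with particular DQB alleles in heterozygotes as well as in double homozygotes, which dropout would not produce. If so, the genes should be treated as linked haplotypes in subsequent selection or fitness analyses.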